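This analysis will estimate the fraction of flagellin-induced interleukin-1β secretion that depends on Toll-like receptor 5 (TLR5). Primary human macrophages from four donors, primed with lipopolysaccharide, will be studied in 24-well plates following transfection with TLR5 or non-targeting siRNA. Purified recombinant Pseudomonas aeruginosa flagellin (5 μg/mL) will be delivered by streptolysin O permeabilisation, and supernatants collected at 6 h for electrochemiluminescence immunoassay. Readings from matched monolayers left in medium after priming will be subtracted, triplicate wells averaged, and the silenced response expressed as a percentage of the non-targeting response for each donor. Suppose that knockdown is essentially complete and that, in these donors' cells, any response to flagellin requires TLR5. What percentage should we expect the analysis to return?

Streptolysin O delivers protein by forming large pores in the plasma membrane. Those pores also let potassium out, which activates the NLRP3 inflammasome. Macrophages primed with lipopolysaccharide already contain pro-interleukin-1β and NLRP3, so permeabilisation itself can be expected to cause caspase-1 activation and interleukin-1β release, without flagellin or TLR5.

The monolayers left in medium are never permeabilised. Subtracting their readings removes background secretion from priming but leaves the streptolysin O response in both siRNA groups. If S is the secretion caused by permeabilisation and F is the additional secretion caused by flagellin, the non-targeting wells give S + F and the silenced wells give S. The analysis therefore returns 100 × S/(S + F).

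The expected result is thus well above 0%, even though the flagellin response depends entirely on TLR5. Its exact value cannot be predicted, because S depends on the toxin dose and the donor. For illustration, equal contributions would give 50%, and a pore response four times the flagellin response would give 80%. The latter would be misread as showing that only 20% of flagellin-induced secretion needs TLR5, and the remainder could easily be credited to cytosolic sensing through NAIP/NLRC4. Averaging wells or adding donors will not remove this bias.

Each donor and siRNA condition will therefore include primed wells given streptolysin O and flagellin-free buffer, handled identically. These readings will be subtracted in place of the medium-only readings before the percentage is calculated. Provided that flagellin gives a clear increase over streptolysin O alone in the non-targeting wells, the corrected value should be close to 0%, corresponding to essentially complete TLR5 dependence.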